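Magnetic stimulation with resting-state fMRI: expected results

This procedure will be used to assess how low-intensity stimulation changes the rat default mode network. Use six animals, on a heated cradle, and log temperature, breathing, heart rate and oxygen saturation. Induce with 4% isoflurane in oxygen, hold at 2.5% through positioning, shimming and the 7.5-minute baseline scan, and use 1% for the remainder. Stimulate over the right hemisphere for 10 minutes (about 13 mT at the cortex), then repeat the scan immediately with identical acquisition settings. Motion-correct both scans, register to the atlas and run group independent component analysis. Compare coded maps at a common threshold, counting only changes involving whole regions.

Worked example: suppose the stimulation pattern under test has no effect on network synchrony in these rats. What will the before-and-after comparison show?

If stimulation does nothing, I'd expect matching maps only if the rats are in the same state for both scans. Here the baseline is acquired at 2.5% isoflurane and the second scan at 1%, after about ten minutes of washout. Identical acquisition settings leave that difference untouched.

Is it large enough to matter? In rats, 2.5% is deep anaesthesia, roughly twice the concentration that prevents movement to a painful stimulus. It produces marked burst suppression, sometimes approaching electrical silence, along with vasodilation and depressed breathing. At 1%, cortical activity is more continuous and distinct networks are better preserved. That change affects both neural synchrony and its translation into BOLD signal, and it could easily exceed any effect of a 13 mT field.

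Would the safeguards catch it? The physiological log would probably show faster breathing, but recording the change doesn't remove it. Coding the maps and counting only whole regions won't help, because the anaesthetic acts on whole regions in the same order in every rat. I also wonder about extra motion at 1%, although that is probably secondary and can be checked from the realignment traces.

So I expect the comparison to show a clear change even though stimulation has no effect. Most likely, the default mode network will look better defined afterwards, with more recognizable cingulate, retrosplenial and hippocampal involvement. The sign in particular regions is less certain, since bursts at baseline can create widespread synchrony that falls as anaesthesia lightens. Either change could be wrongly credited to stimulation.

I'd lower isoflurane to one maintenance level, around 1–1.5%, wait roughly 15–20 minutes for stable physiology before the baseline, and hold that level through both scans. I'd also add sham sessions with the same timing to measure residual drift. Data collected as written cannot separate stimulation from anaesthetic depth.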